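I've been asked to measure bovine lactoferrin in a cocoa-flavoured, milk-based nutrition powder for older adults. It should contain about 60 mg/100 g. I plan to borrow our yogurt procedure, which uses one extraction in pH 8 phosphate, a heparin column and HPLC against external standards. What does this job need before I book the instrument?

My standards skip sample preparation, so anything I lose there comes straight off the answer. Yogurt extracts well in one plain round, but that tells me little about this powder. Some partially hydrolysed formulas lose about half their added lactoferrin that way, although labs differ on this. Those formulas and cocoa nutrition powder gain most from a modified buffer.

I need three untouched portions and three spiked with another 60 mg/100 g, each extracted twice in warm 200 mM phosphate at pH 8. Recovery is the difference between the means divided by the addition. That describes fresh spikes, leaving recovery of factory-incorporated protein unknown.

At 90–110%, I'll keep the two plain rounds. Below 90%, I'll make 200 mM disodium hydrogen phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, brought to pH 6.0 with phosphoric acid, which largely prevents the loss. Since my powder is under 100 mg/100 g, I'll extract each gram with 11.5 mL and then 11 mL at 40°C, and pool both for the column.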